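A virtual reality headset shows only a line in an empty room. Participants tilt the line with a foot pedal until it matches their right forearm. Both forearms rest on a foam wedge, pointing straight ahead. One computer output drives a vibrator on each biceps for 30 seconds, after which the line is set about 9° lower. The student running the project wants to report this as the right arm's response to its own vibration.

The left forearm lies parallel to the judged one and is being vibrated too.

**1. Why does that matter when the response comes from a foot?**

The brain appears to compare spindle signals from aligned arms, even when neither arm gives the answer. Vibrating both trims the extension illusion by roughly a fifth, so 9° probably understates the one-arm response by 2–3°.

**2. What should the student change?**

She should drive the vibrators separately and stimulate only the right. If both must run, she should turn the left forearm about 90° outward at unchanged elevation, which removes most of its influence.

**3. How can she confirm this, given that the supporting evidence is narrow?**

She should randomise left vibration on and off in both postures, always vibrating the right, with at least three repeats each and baseline recovery between trials. Each illusion is the baseline elevation minus the vibrated elevation. Subtracting each person's two-arm illusion from their one-arm illusion should give a larger value with parallel forearms, tested as a repeated-measures posture-by-vibration interaction.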